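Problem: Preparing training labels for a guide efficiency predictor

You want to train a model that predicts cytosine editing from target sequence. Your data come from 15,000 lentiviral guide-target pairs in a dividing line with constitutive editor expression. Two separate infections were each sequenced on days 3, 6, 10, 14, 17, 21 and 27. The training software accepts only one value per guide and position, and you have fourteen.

First find the days on which editing is high and stable, and build labels from those alone. Using guides with at least 100 reads in all compared samples, plot daily mean C-to-T editing at positions 4–8 and calculate correlations between infections and between days. Take a consecutive run near the maximum with good agreement. Days 10–17 are the likely choice, though that expectation comes from a single cell line.

Using the endpoint, or averaging everything, can teach the model deflated, noisy values. Around week three, cells with weak editor activity may begin displacing edited cells, even at high coverage. A held-out test set would share the bias and so would not reveal it. Include late days only if editing and agreement persist.

Within each infection, sum edited reads over the selected days and divide by summed total reads for each guide and position. Check correlation and mean squared differences before merging infections. Finally, correct for recombination by dividing by each guide's correctly paired fraction, measured by sequencing guides and targets together in early DNA.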